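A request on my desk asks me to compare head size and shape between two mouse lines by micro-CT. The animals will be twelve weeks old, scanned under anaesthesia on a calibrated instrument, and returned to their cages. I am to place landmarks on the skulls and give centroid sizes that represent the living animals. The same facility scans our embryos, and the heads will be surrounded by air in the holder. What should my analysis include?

Most people would take centroid size straight from the calibrated coordinates and compare shapes after Procrustes alignment, and that is right here.

I would be more wary with the facility's embryo scans. Unossified embryonic mouse heads can lose about a quarter of their linear size in formaldehyde followed by Bouin's, and even a fixative that preserves their size may leave them distorted after a scan in air. Findings vary from lab to lab, so that work calls for a check against fresh embryos.

These mice will be alive in the scanner, with landmarks on mature bone. There is no fixation step to shrink anything, and a rigid skull keeps its form in the holder. The scans already record living dimensions, so a shrinkage factor would introduce an error.

I will use the same scan settings and surface threshold for both lines, landmark without knowing which line is which, and repeat a few to estimate error. Then I will compare size and shape directly, without correction.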